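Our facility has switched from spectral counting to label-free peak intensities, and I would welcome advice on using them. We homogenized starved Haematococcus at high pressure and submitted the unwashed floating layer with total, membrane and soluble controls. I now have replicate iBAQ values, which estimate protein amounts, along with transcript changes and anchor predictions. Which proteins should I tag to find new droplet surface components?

Tag mainly the most abundant ones. Divide each iBAQ value by its sample's total, average the droplet replicates, and admit the top tenth of reproducible proteins regardless of enrichment. Skip obvious contaminants and start at the top, without letting induction or anchors overrule that order.

Normalized intensities are still shares, so a real coat protein can look unenriched in crude material. If yours is abundant and droplets stain intact, keep the preparation and base no cutoff on its ratio. This ranking is lightly tested, so confirm locations with a neutral lipid dye.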